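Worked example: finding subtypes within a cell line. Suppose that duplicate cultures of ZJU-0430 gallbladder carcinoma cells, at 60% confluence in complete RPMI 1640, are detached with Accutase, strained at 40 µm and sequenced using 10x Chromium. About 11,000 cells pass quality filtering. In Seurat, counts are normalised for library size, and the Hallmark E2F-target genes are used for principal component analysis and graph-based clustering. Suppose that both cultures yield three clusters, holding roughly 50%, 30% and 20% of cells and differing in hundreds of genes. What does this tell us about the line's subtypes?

Clustering separates cells according to the genes it is given. E2F targets largely encode DNA replication and cell-division machinery, whose expression rises and falls through each cycle. At 60% confluence the cells are dividing asynchronously, and library-size normalisation leaves those differences intact. Cell-cycle phase will therefore be the dominant signal in these principal components.

The proportions fit, since 50%, 30% and 20% are plausible for G1, S and G2/M. Hundreds of genes differ between phases, and duplicate cultures would agree because both contain the same mixture of phases. Even a perfectly uniform line could give this result.

To look for subtypes, first overlay S and G2/M scores on the clusters. Then recluster using variable genes from the whole transcriptome, regressing out those scores or comparing cells within one phase. Any remaining groups would need to persist after sorting and regrowth to count as stable.

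As analysed, the three clusters are most likely cell-cycle phases, and they do not tell us whether ZJU-0430 has subtypes.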